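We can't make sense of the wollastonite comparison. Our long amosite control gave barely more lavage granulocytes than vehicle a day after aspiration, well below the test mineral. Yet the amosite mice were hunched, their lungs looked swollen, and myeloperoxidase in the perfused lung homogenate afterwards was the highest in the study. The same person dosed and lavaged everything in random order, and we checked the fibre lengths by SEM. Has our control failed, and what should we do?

Your control has probably worked, and it is the lavage that has under-reported it. Lavage only collects free cells from airspaces the fluid reaches, so a damaging long fibre can look milder than it is. Hunched mice, swollen lungs and the highest myeloperoxidase after perfusion point to strong inflammation with cells left in the lung. Randomised handling and the SEM check make operator bias or the wrong fibres unlikely.

The mechanism is uncertain, but I'd consider these causes, in order:

1. Long fibres and exudate have blocked small airways, or trapped granulocytes in aggregates that won't wash out. Compare fluid return between groups, although normal return doesn't exclude this. A lower dose and better dispersion may help.
2. Granulocytes came out but were lysed or lost in clumps. Look for debris, smeared nuclei and fibre-bound cells on the cytospins, and measure myeloperoxidase and DNA in saved supernatant. Use cold PBS with EDTA, skip filtering and count promptly by hand.
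3. Neutrophils are still in the interstitium or small vessels, which perfusion clears poorly in swollen lungs. A later harvest may catch them in the airspaces.

Histology separates these fastest, so stain any fixed lung, ideally unlavaged, with H&E and for Ly6G. Lesions are patchy, so score coded slides from every available lobe for infiltrates, early granulomas and interstitial thickening. Meanwhile, measure lavage protein or albumin, though normal values don't exclude injury, as they depend on the same wash. Spike amosite into vehicle homogenate too, since its iron could interfere with a peroxidase activity assay, or confirm by myeloperoxidase ELISA.

If you have no suitable tissue, run a small study with vehicle, wollastonite and amosite at the present dose, plus amosite at a third and a tenth, using four or five mice per group at one and three days. Review the top dose with your vet first, given the hunching. Tie off one lung for histology without lavage, then lavage the other with a reduced volume and digest it for neutrophil counts by flow. Choose a control dose at which lavage and tissue agree, but keep histology for every group.

For now, don't conclude that wollastonite is more inflammatory than amosite, or express results relative to the amosite lavage count. Report lavage and tissue results together, leaving the ranking unresolved where they disagree, and call a fibre weakly inflammatory only if both are low. Compare doses by fibre number as well as mass.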